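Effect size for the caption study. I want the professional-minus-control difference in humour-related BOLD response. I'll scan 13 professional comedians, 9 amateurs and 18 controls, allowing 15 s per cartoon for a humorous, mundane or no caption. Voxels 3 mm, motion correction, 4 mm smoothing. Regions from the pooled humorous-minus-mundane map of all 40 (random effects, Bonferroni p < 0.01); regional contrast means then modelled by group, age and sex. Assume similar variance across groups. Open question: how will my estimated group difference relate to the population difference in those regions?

Let's start with the apparent circularity: we choose regions and estimate the difference from the same people. Controls supply 18/40 of the pooled map and professionals 13/40, so could selection favour lucky noise in controls?

We can put the two effects side by side. With individual variance σ², the control mean has variance σ²/18, so its covariance with the pooled mean is 18/40 times σ²/18, or σ²/40. For professionals we get 13/40 times σ²/13, also σ²/40. The larger weight exactly offsets the smaller noise. Selection therefore inflates both means equally on average, and the inflation cancels when we subtract. A bias would require appreciably unequal variances, which we have assumed away. Adjusting for age and sex preserves this cancellation.

Next we ask whether the stringent threshold matters. With tens of thousands of voxels, we need a t of roughly 6, or a pooled effect near one standard deviation. Group differences add to the variance in that pooled test, so borderline voxels with large differences are slightly disfavoured. A difference of half a standard deviation adds only about 5% to the variance, or 2–3% to the denominator, so any resulting shrinkage should be small. We could miss regions active only in professionals, but our question concerns the regions selected.

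Now we compare that with sampling error. The standard error is σ times the square root of (1/13 + 1/18), or about 0.36σ, and somewhat more if age or sex is unbalanced. That comfortably outweighs the residual selection effect.

We should therefore get an approximately unbiased estimate of the population professional-minus-control difference in those regions, with a 95% interval of roughly ±0.75 between-person standard deviations. We can report that adjusted difference and its interval as planned. Each group's own humorous-minus-mundane mean will be somewhat inflated by selection, but their difference will not share that inflation.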